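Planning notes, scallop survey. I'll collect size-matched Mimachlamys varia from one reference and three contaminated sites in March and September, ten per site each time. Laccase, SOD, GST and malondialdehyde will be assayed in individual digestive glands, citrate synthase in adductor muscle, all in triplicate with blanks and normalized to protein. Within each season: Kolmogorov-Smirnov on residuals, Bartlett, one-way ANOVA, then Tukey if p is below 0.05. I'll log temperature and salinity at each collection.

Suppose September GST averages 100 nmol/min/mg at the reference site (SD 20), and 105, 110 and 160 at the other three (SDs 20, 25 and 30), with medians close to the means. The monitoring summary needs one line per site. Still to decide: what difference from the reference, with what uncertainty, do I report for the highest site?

We can start by setting the difference beside the noise. The highest site exceeds the reference by 60 nmol/min/mg. The four variances are 400, 400, 625 and 900, averaging about 581, so the pooled SD is 24.1 on 36 degrees of freedom. With ten animals per site, the standard error of a difference is 10.8, and our difference is about 5.6 standard errors.

Could unequal spread or skew make that misleading? Our preliminary tests have limited power at this size, so let's look at the magnitudes. The largest SD is only 1.5 times the smallest, which ANOVA tolerates well with equal groups. Using just the two relevant SDs gives a standard error of 11.4, and a Games-Howell interval of roughly 27 to 93, still far from zero. Medians close to the means argue against strong skew, and a single extreme scallop cannot explain the rise: it would need an excess of about 600 units, pushing that site's SD towards 190 rather than 30. Any distribution problems in the other biomarkers would not affect this comparison.

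We are also picking out the highest site after seeing the results, but Tukey's simultaneous intervals already cover that choice. For four groups and 36 degrees of freedom, the multiplier is about 2.69, giving a margin of 29.

The summary line can therefore read: "September digestive-gland GST was 60 nmol/min/mg protein above the reference (160 versus 100; Tukey-adjusted 95% confidence interval for the difference 31 to 89; adjusted p < 0.001; ten scallops per site)."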